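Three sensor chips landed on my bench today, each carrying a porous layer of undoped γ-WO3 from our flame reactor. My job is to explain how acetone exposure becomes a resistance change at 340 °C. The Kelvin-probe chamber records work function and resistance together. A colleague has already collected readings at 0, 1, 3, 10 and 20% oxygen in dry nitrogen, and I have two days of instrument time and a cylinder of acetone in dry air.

My first question is whether those oxygen readings deserve to be a calibration. Work function changes have three parts: Δφ = qΔVs + Δχ + Δ(Ec − EF). Excluding water does not ensure that only the band-bending term moves. With flame-grown γ-WO3, changing oxygen can produce a non-monotonic resistance–work function curve. Adsorbed O2 molecules might shift the surface dipole without a matching change in conduction. Support for this is limited, so I need to test our own chips.

On the first morning, I'll mount SnO2 and make sure it behaves classically, so that I can tell an instrument fault from a material effect. Then I'll repeat the oxygen steps in both directions and draw separate graphs of R and φ against concentration. I need two reversible rises and a straight plot of ln R against φ. Anything less gets reported with no line through it. Picking out a tidy subset would just let my selection dictate the mechanism.

The second day goes to acetone, from 0.3 to 35 ppm, with oxygen held fixed. That series can be log-linear even when the oxygen test fails, and its own slope then tells me more about transduction. For each chip I'll fit ln(R/R_air) = Δφ/(mkT). Here kT is about 53 meV, so a tenfold resistance change corresponds to roughly 122m meV.

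If the line is straight and m is around one, I'll describe it as compatible with depletion control, without claiming constant affinity, since dipoles that scale with the response would only alter the slope. If m is much smaller, band bending alone probably won't suffice. I'd compare the shifts with the noise floor and request spectroscopy before invoking subsurface states or affinity.

Finally, Δχ = Δφ − m_ref·kT·ln(R/R_air) needs a stable bulk and an independently validated m_ref. Reusing acetone's slope would return zero by construction. Lacking those conditions, I'll tabulate Δχ across plausible slopes.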